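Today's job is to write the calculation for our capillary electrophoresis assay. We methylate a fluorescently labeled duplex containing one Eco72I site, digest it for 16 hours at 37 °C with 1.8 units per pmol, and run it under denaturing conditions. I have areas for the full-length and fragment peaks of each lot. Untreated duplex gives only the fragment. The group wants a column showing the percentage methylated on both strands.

Reporting the full-length share would give a lot with no fully methylated molecules a score near 50%, if it were entirely hemimethylated. One methyl group only partly blocks Eco72I, even beside the cleaved bond. Under our conditions, roughly half of such DNA gets cut with either strand methylated. Sharper peaks cannot tell me which molecules survived.

I need four synthetic standards with our label and flanks, methylated on neither strand, the top, the bottom and both. Once the unmethylated standard cuts completely and the doubly methylated one resists, the other two supply h, their fraction cut. I cannot hard-code 0.5, which is only a loose gel estimate.

For each lot, I will calculate C as fragment area divided by the sum of both areas. My column becomes a range, from 1 − C/h, floored at zero, to 1 − C. If C were 0.08 and h were 0.5, I would report 84% to 92%.

The capillary also scores a nick in the labeled strand as cleavage, so any claim about double-strand breaks needs a native gel.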